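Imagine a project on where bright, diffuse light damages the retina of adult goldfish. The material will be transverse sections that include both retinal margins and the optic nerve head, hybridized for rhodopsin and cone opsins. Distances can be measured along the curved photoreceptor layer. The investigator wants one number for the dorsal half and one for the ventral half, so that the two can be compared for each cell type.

Sectioning turns a damaged patch into an interval on a curve. Let position run from 0 at the dorsal margin to L at the ventral margin, with lesion borders a and b marked separately for each subtype. For rods, require at least a 50% fall in rhodopsin signal.

A divider at c gives dorsal length D = max(0, min(b, c) − a) and ventral length V = (b − a) − D. The two regions are halves only when c = L/2. The desired extents are then 100D/(L/2) and 100V/(L/2).

The nerve need not satisfy that condition. In pigmented adult zebrafish it lies ventrally, and after diffuse light, adjacent counts show solely dorsal rod loss while the central lesion is chiefly ventral to L/2.

Why? Most of the band probably lies between the two landmarks, though the requirement for equal halves holds whatever the cause.

Goldfish may behave differently, so evaluate the same borders with c at the nerve and at L/2, and look for a change in the larger side. For the comparison of halves, set c = L/2.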